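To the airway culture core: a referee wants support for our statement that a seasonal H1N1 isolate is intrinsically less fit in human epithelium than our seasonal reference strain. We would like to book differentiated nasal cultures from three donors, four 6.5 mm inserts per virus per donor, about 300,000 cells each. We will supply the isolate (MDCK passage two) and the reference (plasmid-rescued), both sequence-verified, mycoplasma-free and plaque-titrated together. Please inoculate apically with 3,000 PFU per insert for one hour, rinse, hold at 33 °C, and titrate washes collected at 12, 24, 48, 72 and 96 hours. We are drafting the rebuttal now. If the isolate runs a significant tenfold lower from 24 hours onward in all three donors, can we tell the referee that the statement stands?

A consistent tenfold gap would be convincing as a measurement, so we need to ask whether it belongs to the virus's genotype or to the tube we supplied. Donor variation is covered by testing both viruses in each donor, and 33 °C suits nasal tissue. Mycoplasma is excluded, and sequence verification makes an unnoticed consensus change unlikely. Titrating together removes assay drift. If the isolate simply plaqued inefficiently, we would undercount its output, but we would also have added correspondingly more virus, so that is a weak explanation for a sustained gap.

What we have not matched is the material that does not form plaques. The isolate has been through MDCK cells at an unstated multiplicity, while the reference began from plasmids. Influenza stocks can differ greatly in defective particles carrying internally deleted segments, which compete with complete genomes and can induce interferon. Neither a plaque titer nor a correct consensus sequence excludes them.

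Does our design make that harmless? Two passages is few, and 3,000 PFU on 300,000 cells is a multiplicity of 0.01, both of which help. But that multiplicity counts only plaque formers. If we assume, purely for illustration, one defective particle per PFU, about 1% of cells receive one, whereas at 100 per PFU about 63% do. We have not measured that ratio. Interferon also protects neighboring cells without coinfection, so a heavily contaminated stock could depress the curve from 24 hours onward. All three donors would agree, because all receive the same stock.

We could therefore be confident that this preparation grows less well, and an intrinsic difference may well be the reason, but these curves alone would not establish the word the referee is questioning. Before inoculating, we should compare the stocks for defective particles, using genome copies per PFU and an assay for polymerase segment deletions, and remake either at low multiplicity if it carries an excess. If the tenfold gap appears with comparably clean stocks, we can tell the referee that the statement stands.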